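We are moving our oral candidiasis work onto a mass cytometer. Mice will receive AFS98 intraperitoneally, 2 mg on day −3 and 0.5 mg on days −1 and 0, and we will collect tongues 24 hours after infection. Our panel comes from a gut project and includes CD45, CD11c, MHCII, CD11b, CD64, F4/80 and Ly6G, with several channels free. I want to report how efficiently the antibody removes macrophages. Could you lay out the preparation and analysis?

Make Langerin⁺ dendritic cells (DCs) your measure of efficiency. This short CSF1R blockade largely removes them from the infected tongue, while Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells stay near control numbers. Your gut panel would pool the two, so a successful treatment could look weak on any instrument.

1. Add Langerin, Ly6C and CCR2 to the panel. Langerin matters most, because it separates the cells that disappear from those that persist.
2. Include infected, isotype-treated mice as the main comparator, since infection itself lowers Langerin⁺ numbers and raises Langerin⁻ numbers. Add uninfected mice with and without AFS98 to measure resident loss directly.
3. Trim off the muscle, mince, and digest for 45 minutes at 37°C in trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I. Routine digests can leave intraepithelial cells behind. Strain, and omit the density gradient.
4. Run a known fraction with counting beads on a fluorescence cytometer to obtain live CD45⁺ cells per tongue.
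5. In the mass cytometry data, divide live CD45⁺CD11c⁺MHCII⁺ cells into four subsets by Langerin and CD11b. Multiply each subset's fraction of CD45⁺ cells by that total.
6. Do not label clusters as macrophages from CD64. Tongue Langerin⁺ cells are CD64-high but express the DC factor Zbtb46. Leave the CD11b-low Langerin⁻ subset unassigned, as it is F4/80-high yet Batf3-dependent.
7. Count Ly6C⁺CCR2⁺ monocytes separately. Like neutrophils, they still arrive, and they can conceal resident loss within the CD11b-high Langerin⁻ gate.
8. Report depletion for each subset as 100 × (1 − mean treated count / mean isotype count). Confirm Langerin⁺ loss in stained epithelial sheets.

Evidence for this pattern is limited to one schedule and time point, so let your own counts decide. A nonsignificant change leaves room for partial loss, and these gates say nothing about macrophages lacking CD11c or MHCII.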